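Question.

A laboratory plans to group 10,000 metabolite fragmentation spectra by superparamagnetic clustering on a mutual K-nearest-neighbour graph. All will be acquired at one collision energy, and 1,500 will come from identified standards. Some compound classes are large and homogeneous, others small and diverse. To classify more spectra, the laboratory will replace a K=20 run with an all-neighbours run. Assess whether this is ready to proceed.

Model answer. One global setting is being loosened for the sake of the sparsest groups. Compact groups then gain connections too, which can harm them, probably by making their limits indistinct. The homogeneous classes could thus deteriorate while the unusual spectra take the blame.

In protein clustering, limited evidence shows that earlier members can account for most added errors, with newcomers mainly correct. Spectra may behave similarly, so a check is needed first. Score the standards in both runs, separating shared, gained and lost spectra. Rising errors among the shared ones would confirm the damage. In that event, increase K stepwise, trying 2, 6, 20, 64 and all neighbours. Freeze assignments at each step, pass on only central representatives and unassigned spectra, and verify on the standards that coverage grows with acceptable error.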